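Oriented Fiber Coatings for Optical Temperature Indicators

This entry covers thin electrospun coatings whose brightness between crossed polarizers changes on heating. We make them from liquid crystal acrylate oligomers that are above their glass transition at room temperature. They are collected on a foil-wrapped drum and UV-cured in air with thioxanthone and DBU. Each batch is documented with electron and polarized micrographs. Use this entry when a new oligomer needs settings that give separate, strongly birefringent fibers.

1. Measure the uncured oligomer's clearing point. Collect below it as a precaution against erasing the order you want to capture.

2. Branch short diacrylates with a tetrathiol, keeping R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) below 0.5. Lengthening linear chains would also aid spinning, but would dilute the groups needed for curing.

3. Dissolve at about 0.3 g/mL in chloroform. Shorter precursors spin less readily, so give them more branching and a stronger solution.

4. Add thioxanthone at 8–16% and DBU at 12–20% of the oligomer mass. The loadings are high because the cure must compete with oxygen.

5. **Heat the drum surface to about 50 °C by infrared lamp, with the chamber near 26 °C. This is the key step.** Keeping the drum cool to protect the fibers can backfire, because they continue to fuse and disorder until they gel. Warmth can improve both definition and alignment, probably through quicker propagation, more mobile chain ends and less oxygen inhibition. Faster drying may contribute.

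6. Collect at about 8 m/s under 365 nm light at 0.4 W/cm², so that fibers are cured as they are wound on.

7. Make a matching unheated coating. Cure rate is hard to follow during spinning, and the advantage of heat is only thinly documented. Do not assume it for oligomers that clear at low temperatures, vitrify on landing or cure rapidly under nitrogen.

8. Wash in dichloromethane before taking both kinds of micrograph. Washing reveals what actually crosslinked, and good shape does not guarantee good birefringence. Treat either defect as possible undercure first.

9. Tune precursor length using the theoretical crosslink density, (4 − 3R)/(2Mn + RM), for precursor molar mass Mn and tetrathiol molar mass M. Start around 1 mmol/g, since sparse networks hold little order and dense ones hold it but scarcely change shape.

10. Verify with X-ray scattering and load-free heating cycles, which measure orientation and show whether it returns.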